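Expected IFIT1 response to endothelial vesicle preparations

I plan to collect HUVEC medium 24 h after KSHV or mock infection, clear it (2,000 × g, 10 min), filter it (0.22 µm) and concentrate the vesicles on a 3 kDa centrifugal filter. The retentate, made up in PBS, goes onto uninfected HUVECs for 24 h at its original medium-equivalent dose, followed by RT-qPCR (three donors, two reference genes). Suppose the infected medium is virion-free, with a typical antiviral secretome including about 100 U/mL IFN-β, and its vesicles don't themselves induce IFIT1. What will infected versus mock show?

If I imagine this ending in a wrong conclusion, I see IFIT1 rising in all three donors, with steady reference genes and a quiet mock, and the vesicles getting the credit. What could track infection through the preparation without those controls exposing it?

Clearing and filtering remove cells and debris but let soluble proteins through. The concentration step is the one that matters. IFN-β is a glycoprotein of roughly 20 kDa, far above a 3 kDa cutoff, so it stays in the retentate with the vesicles and most of the secretome. Making it up in PBS, or even washing it on the same membrane, won't remove it. At the original medium-equivalent dose, the recipients get 100 U/mL less handling losses. The mock can't reveal this because it has little interferon to carry over.

Could those losses rescue the experiment? IFN-β does stick to plastic and membranes, but HUVECs induce IFIT1 at a few units per millilitre. I would need to lose roughly 99% of the activity to approach baseline, which is unlikely in a protein-containing concentrate. Even 80% loss leaves 20 U/mL. I also wonder whether the response could fade by 24 h, but although IFIT1 mRNA peaks earlier, it should remain well elevated with interferon left on the cells.

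I therefore expect the infected preparation to induce IFIT1 strongly over mock, at a rough estimate tenfold or more, because of co-concentrated soluble IFN-β, even though the vesicles are inactive. To test the vesicles themselves, I would separate them by size-exclusion chromatography and compare vesicle and soluble protein fractions at matched doses. I would also treat recipients with the crude retentate plus an IFN-β-neutralising or IFNAR-blocking antibody. The activity should follow the soluble fractions and largely disappear with blockade, while clean vesicles should resemble mock.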